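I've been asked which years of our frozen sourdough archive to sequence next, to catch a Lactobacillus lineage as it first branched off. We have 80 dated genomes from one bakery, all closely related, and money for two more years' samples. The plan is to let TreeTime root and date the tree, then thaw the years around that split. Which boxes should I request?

My choice would rest on a fit that takes an estimate as given. Errors in such inputs resurface in whatever remains adjustable. Crystallographers meet this when they model zinc at a site holding manganese, and refinement simply lowers the occupancy to suit.

My imposed input is the root, chosen by regression, and my adjustable quantities are the node dates. The split could land early or late, and I'd spend the budget on the wrong years.

Root-to-tip regression ignores shared ancestry and can misplace the root even when the clock is right. I'll use BactDating instead, with branch lengths in substitutions and updateRoot=TRUE, so that root and dates are fitted together. Once a posterior predictive check passes, I'll request the two years holding the most posterior probability for the split.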